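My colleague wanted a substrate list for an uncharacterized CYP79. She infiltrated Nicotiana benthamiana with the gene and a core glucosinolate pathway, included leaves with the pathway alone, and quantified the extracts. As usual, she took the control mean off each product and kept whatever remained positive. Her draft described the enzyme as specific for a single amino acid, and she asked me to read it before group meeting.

Her main substrate stands, but the claim of specificity does not. Host background can disappear when an active CYP79 is expressed, so a peak that merely matches the control could come entirely from her enzyme. Subtraction would erase it, regardless of replication.

I advised rerunning at identical strain doses with a second control, an active CYP79 that does not use the doubtful amino acid. She should show every product unsubtracted beside both controls and the detection limits. With candidate mean M and pathway-only mean B, she can attribute between max(0, M − B) and M, ignoring sampling error and assuming host production does not rise.

A peak equal to B remains unresolved. If a comparably active control loses it while her enzyme keeps it, she should test for oxime formation in microsomes given that amino acid alone. The second control should not be subtracted either, since suppression is sparsely documented and may vary with enzyme strength. Her profile also depends on the downstream genes, so exclusions should wait until she has tried both aliphatic and aromatic core pathways.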